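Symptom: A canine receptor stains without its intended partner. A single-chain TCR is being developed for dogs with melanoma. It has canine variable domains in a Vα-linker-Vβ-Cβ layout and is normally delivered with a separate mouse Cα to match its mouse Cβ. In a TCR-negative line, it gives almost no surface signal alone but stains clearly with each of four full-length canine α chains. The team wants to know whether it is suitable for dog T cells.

The usual response is to discard the construct as promiscuous, but this assay leaves α with nothing else to bind. Almost any α can pass as a partner under those conditions. A dog's T cells contain β chains that take up α, and the delivered Cα also competes for the scTCR. Base the decision on pairing that persists with these competitors, which may be several times lower.

**Restore competition.** Obtain an unrelated full-length canine β from a different Vβ family, and verify that your scTCR Vβ stain ignores it. For the parental α and each unrelated α, prepare these replicate samples:

- Sample A contains only the scTCR.
- Sample B adds Cα to A.
- Sample C adds α to A.
- Sample D adds α and β to A.
- Samples E and F add Cα to C and D, respectively.

**Measure what remains.** Calculate (D − A)/(B − A) from Vβ fluorescence. Lower is better, but the ratio is unvalidated, so interpret it against replicate scatter. Look for strong cognate multimer binding in E and F. CD3 is uninformative once ordinary αβ receptors form.

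**Identify Vα replacement.** Repeat the panel with a CDR3α point mutant that, given Cα, is expressed normally but cannot bind multimer. If intact parental α restores binding, its Vα has replaced the construct's own. Such exchange could generate new specificities.

**Confirm in dog T cells.** Compare the mutant plus parental α with the mutant plus Cα. Measure binding and responses to both a peptide titration and naturally processed antigen, because high peptide doses overstate the effect.

**Repair persistent mispairing.** Try a disulfide joining Vα to the linker's C-terminal end, then retest. Cα borrowing may remain.

Support for this procedure is limited, and it should not be assumed to transfer to canine chains. Give the primary-cell check the final say on pairing.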